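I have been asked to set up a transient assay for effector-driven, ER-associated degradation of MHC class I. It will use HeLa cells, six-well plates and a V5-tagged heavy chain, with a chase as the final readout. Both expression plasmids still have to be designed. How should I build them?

I will be setting the workload for machinery whose supply I don't control. Proteins made in great excess can slip past normal handling. An overexpressed plant Golgi phosphate transporter, for instance, partly strays to the cell surface and probably leaks phosphate there, making a functional protein look inactive.

My effector could look inactive too, by another route. Too much heavy chain would probably swamp the cell's ubiquitination and extraction factors, leaving most of it intact.

Since a CMV-driven substrate can survive even when abundant effector binds it, I will order the heavy chain under the weaker SFFV U3 promoter and only the effector under CMV. I will try 50 to 500 ng of substrate plasmid per well, balanced with empty vector, and keep the lowest dose I can quantify reliably. Once the fraction remaining stops falling with dose, I can tune the effector.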